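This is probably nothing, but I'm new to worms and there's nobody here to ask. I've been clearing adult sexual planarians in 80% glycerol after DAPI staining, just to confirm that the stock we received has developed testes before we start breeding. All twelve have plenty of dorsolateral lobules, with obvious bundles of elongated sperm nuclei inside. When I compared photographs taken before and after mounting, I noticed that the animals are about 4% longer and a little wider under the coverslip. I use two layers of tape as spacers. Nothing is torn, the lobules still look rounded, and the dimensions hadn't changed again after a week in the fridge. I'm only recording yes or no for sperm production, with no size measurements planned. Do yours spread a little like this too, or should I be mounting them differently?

That little bit of spreading is normal, and I'd keep mounting them exactly as you are. Fixed planarians are still soft, so they flatten slightly under a coverslip even with spacers. Rounded lobules, intact tissue and stable dimensions all say they aren't being crushed, and a 4% change has no bearing on a yes or no score.

Bundles of elongated sperm nuclei in dorsolateral lobules are just what you were looking for, so you can record all twelve as positive and start breeding. If you'd like to keep the slides for reference, seal the edges with nail polish and store them flat in the fridge, away from light.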